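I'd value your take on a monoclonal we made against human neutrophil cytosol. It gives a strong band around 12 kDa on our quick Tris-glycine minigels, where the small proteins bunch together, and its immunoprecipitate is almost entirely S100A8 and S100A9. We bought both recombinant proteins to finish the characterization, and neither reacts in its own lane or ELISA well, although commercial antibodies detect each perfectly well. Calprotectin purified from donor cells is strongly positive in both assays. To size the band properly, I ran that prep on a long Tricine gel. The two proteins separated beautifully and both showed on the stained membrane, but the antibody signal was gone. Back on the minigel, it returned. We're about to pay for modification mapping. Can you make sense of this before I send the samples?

Your antibody most likely recognizes an epitope that forms only when S100A8 and S100A9 associate. I'd hold off on the mapping.

On the minigel, the two subunits land on the same patch of membrane, where they can refold and pair as the SDS washes away. The Tricine gel separates them, so the epitope can't re-form. That also explains the immunoprecipitate and the negative single recombinants. A modification should have traveled with its subunit and remained detectable.

To test this, mix the recombinants 1:1 in Tris-buffered saline with 1 to 2 mM calcium chloride for about an hour, then coat ELISA wells alongside each protein alone and donor calprotectin. Run the mixture in one minigel lane too. Signal from the mixture alone among the recombinant samples would show that no neutrophil modification is needed. Including an EDTA condition will tell you whether calcium matters.

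Preformed homodimers may exchange poorly, so if simple mixing fails, denature the proteins together in 8 M urea with DTT and refold by dialysis, or buy recombinant heterodimer. You could also incubate a Tricine blot with soluble S100A9 before probing, looking for signal at the S100A8 position.

I'd revisit mapping only if properly assembled recombinant complex stays negative. Otherwise, you probably have a useful calprotectin-specific antibody.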